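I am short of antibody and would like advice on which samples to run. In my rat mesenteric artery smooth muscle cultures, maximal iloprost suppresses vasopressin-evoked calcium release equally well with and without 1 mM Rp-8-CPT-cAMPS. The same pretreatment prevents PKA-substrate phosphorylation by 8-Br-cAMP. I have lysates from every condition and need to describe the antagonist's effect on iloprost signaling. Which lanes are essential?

The usual shortcut is to let the calcium result stand for the whole pathway, but that assumes phosphorylation has as much reserve as calcium suppression. One saturated pocket of PKA may sustain suppression while phosphorylation drops elsewhere. I would expect your iloprost bands to fade partway toward basal.

Spend the antibody on six lanes per independent culture: unstimulated, iloprost and analog, each with and without antagonist. Use an analog dose that matches iloprost's uninhibited signal. Correct for loading and subtract the appropriate unstimulated lane. If A is the increase with antagonist and B is the increase without it, the fraction inhibited is 1 − A/B.

Next, titrate iloprost in the calcium assay, which costs no antibody. Report maximal suppression and the fold shift, 10^(control pIC50 − antagonist pIC50). You may need roughly three times as much iloprost for half-maximal suppression while still reaching the same plateau.

That size is only a guide from a narrow evidence base. Describe the two readouts separately, using your own measurements for each.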